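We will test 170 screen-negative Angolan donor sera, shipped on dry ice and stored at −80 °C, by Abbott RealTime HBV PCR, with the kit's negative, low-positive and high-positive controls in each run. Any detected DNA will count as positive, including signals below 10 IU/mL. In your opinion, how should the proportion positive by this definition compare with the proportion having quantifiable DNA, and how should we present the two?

I start with what the instrument sees, which is probe fluorescence from amplified HBV sequence. A few copies can give a signal without being enough to measure, so every quantifiable sample is also detected, but not the reverse. Infected donors who pass antigen screening often carry very little DNA, so I expect real signals below 10 IU/mL.

Could carryover imitate them? It could, and even two false signals would add 1.2 percentage points. But these screened sera should include few strong sources beyond the high-positive control, and amplification is read in a sealed plate. With nobody infected, I would expect zero or very nearly zero detections. Contamination is therefore an unlikely main explanation, unless negative controls react or weak signals cluster beside strong wells. A weak signal failing to repeat would not prove contamination, because so few copies are sampled by chance.

I expect the any-detected proportion to be at least as large as the quantifiable one, and probably appreciably larger. I would report it as the primary result out of 170, with the quantifiable subset alongside, each with an exact 95% interval. I would list the remainder as "detected, below 10 IU/mL", without numerical loads, and describe the total as HBV DNA positivity among screen-negative donors.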